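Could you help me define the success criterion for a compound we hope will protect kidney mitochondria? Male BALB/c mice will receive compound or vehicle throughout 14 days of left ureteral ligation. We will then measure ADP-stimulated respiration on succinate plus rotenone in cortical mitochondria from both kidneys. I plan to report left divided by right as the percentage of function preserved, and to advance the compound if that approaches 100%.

Your ratio could reach 100% with respiration at only half of normal. In this model, mitochondria from the right kidney also lose about half their ADP-stimulated succinate respiration. A compound that helped only that kidney would even lower your score. Here is how I would proceed.

1. Add vehicle-treated, sham-operated mice, collected on day 14 and ideally sampled on matching sides.

2. Keep absolute rates for sham, contralateral and obstructed kidneys, with treatment arms separate.

3. Estimate benefit as treated obstructed minus vehicle obstructed, with a confidence interval.

4. Calculate the percentage of the deficit prevented from group means: 100 × (treated obstructed − vehicle obstructed) / (sham − vehicle obstructed).

5. Compare each arm's right kidneys with sham as an outcome of their own. Repeat this for any endpoint you add, since normal respiration on pyruvate plus malate, for example, coexists with the succinate defect.

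Drop the left-to-right criterion. Advance the compound if it moves obstructed-kidney respiration meaningfully above vehicle and toward the sham rate.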